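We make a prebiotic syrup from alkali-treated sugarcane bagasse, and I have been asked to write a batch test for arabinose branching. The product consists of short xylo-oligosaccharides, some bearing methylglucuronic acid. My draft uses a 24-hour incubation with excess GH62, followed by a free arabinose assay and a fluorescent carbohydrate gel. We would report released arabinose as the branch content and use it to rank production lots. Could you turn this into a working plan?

The most important change is to stop equating GH62 release with branch content. That enzyme can leave a lone arabinose in place if the xylose beside it bears another arabinose or a glucuronic acid, and your long incubation may make no difference. Two lots with equal branching could therefore rank differently just because their branches are spaced differently. GH51 can remove these crowded residues.

First, qualify the enzymes using known isolated and adjacent substitutions in your syrup buffer. Laboratories disagree about this behaviour, and the limited, qualitative evidence supplies neither a family-wide rule nor a correction factor.

Second, list the side chains you expect, noting linkage, caps and decorations on both neighbouring xyloses. Mark isolated, uncapped arabinose as removable by GH62. Mark crowded arabinose as likely to stay unless your enzyme proved tolerant.

Third, incubate three portions of every lot, one with GH62, one with GH51 and one without enzyme. Include an isolated-arabinose substrate to show that both enzymes are active. Subtract the free arabinose in the enzyme-free portion from each digest, and report the two values separately.

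Fourth, compare the gel lanes with the enzyme-free lane, without counting sugars from band positions. Bands moved by both enzymes probably carry isolated arabinose, while those moved only by GH51 probably carry crowded arabinose. Bands moved by neither may lack arabinose or have it capped. Probe these with a GH3 xylosidase known to remove xylose caps, remembering that nearby branches might obstruct it as well.

Finally, confirm that fully debranched products run with linear standards. Acidic products will still carry their uronic acid after arabinose removal. Have representative bands assigned by tandem mass spectrometry or NMR before putting positions or linkages in a specification. Revalidate if milder processing leaves acetyl or feruloyl groups attached.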